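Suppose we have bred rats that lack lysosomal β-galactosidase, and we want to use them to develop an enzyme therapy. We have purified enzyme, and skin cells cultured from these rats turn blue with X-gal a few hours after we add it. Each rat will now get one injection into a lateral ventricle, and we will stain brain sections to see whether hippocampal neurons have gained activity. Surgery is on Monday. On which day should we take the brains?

Many of you will say Tuesday, since spinal fluid is replaced within hours and the cultures responded quickly. But neither fact tells you how long a neuron buried in tissue needs to accumulate enzyme. In mice, expect first-day staining mostly around vessels, with hippocampal neurons turning blue only at about two days. On Tuesday, a successful injection could look like a failure.

So take your main group on Wednesday, a full 48 hours after dosing. That timing rests on limited mouse evidence, and we have rats, so pilot it with Thursday and Friday collections as well.

Will the enzyme last? The fraction left after time t is 2^(−t/H). With the fibroblast half-life H of about nine days, roughly three quarters remains on Friday, although neurons may differ.

At the microscope, score the neuronal layers and the vessels separately, alongside normal rats and untreated mutants. If only the vessels are blue, collect later before you touch the dose.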